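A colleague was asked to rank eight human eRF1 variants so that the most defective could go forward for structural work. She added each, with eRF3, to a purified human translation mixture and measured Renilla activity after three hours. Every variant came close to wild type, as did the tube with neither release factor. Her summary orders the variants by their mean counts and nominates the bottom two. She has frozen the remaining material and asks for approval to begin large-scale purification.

The nominations should wait, because an assay that scarcely distinguishes wild type from no release factors cannot rank variants. During long incubations, unterminated ribosomes seem to accept a mismatched tRNA at the stop and produce a longer luciferase that can still function. An inactive variant could therefore look healthy. The ranking should rest on how well each variant prevents longer products.

1. Confirm that the reporter has an N-terminal tag, and rerun with one if necessary. Multiply the codon distances to the following in-frame stop and the transcript end by 0.11 kDa, and select a gel accordingly.

2. Assay activity and blot from the same tubes, adding a reaction that lacks an elongation factor to define zero synthesis.

3. Above all, establish that the lane without release factors shows upshifted bands relative to wild type. Then compare variants by the share of total lane signal in those bands. Count every band, or redistribution will be mistaken for low yield. Enlarge weak reactions, and deplete tagged elongation factor if it crowds the gel.

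4. Expose a portion to RNase A, and score only resistant shifts as likely extensions. Sensitive ones indicate peptidyl-tRNA, which calls for a neutral-pH gel and a known stalling control.

5. Show activity on a linear scale. To defend small differences, use pilot variability and 16 × (SD / difference)² independent reactions per condition, for 80% power at 5% significance. A gap of one SD takes about sixteen.

6. Immunoblot each cell-derived ingredient, at its reaction amount, for eRF1 and eRF3 beside standards diluted to one fiftieth of the usual dose. The bright control alone does not demonstrate carryover.

7. Repeat with a different protein. Any claim that something bypasses release factors requires an ordinary stop to yield shifted products in that same mixture.

The readthrough explanation is inferred from gel behavior in a single system, and findings from other groups are mixed. Her two control lanes will show whether it applies. If they look alike, a direct peptide release assay is a better basis for choosing variants.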